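A protein missing seventy amino acids from one end can be useless, while the same protein missing several hundred more regains some activity. The shorter deletion possibly leaves a broken piece that misfolds or hampers the rest, and the longer one clears it away.

Talin, a protein that folds back on itself, offers another surprise. Delete a domain known to grip a partner, and it can capture more of that partner, possibly because hidden sites come into view. Both cases show that a bigger loss of material need not mean a bigger loss of function.

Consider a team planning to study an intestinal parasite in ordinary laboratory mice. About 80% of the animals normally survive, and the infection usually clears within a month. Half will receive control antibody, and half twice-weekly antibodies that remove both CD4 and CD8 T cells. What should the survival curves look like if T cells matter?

Expecting a wide gap assumes, once again, that the most extensive removal does the most harm. The doubly depleted mouse resembles the long deletion. The short deletion, a mouse left with one possibly unrestrained subset, is missing from the plan.

In one viral infection of immunodeficient mice, animals without both subsets can survive better than those without either, for unknown reasons. Other models differ, and for a parasite this is merely a possibility to check. The curves may separate, but they could also coincide and wrongly suggest that T cells do nothing.

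The team should include CD4-only and CD8-only depletions from the first day, with enough animals to detect their effects. It should maintain depletion, weigh daily, and count parasites when controls would normally have cleared them. T cells should stay under consideration until survival, recovery and clearance have been compared across all four groups.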